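A polymer chemist expects that whatever remains on cellulose after thorough washing is attached to it. But crosslinked polymer can form separate particles, which become caught as the cellulose precipitates. The infrared spectrum counts them too, and exaggerates the attachment.

A plant scientist who measures manganese uptake by its disappearance from a hydroponic tank also overcounts. Much of it can vanish without entering a plant, perhaps by precipitating. The mechanisms differ, but neither measurement distinguishes the intended contribution from the rest.

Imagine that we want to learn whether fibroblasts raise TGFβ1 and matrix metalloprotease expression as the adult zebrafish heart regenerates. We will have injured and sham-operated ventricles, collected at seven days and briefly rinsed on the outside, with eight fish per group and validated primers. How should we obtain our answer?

Grinding up the organ would merge many contributors, letting one take credit for the others. Fibroblast RNA is our attached polymer, or absorbed manganese. Blood lodged in the wound resembles the trapped particles, and could make fibroblasts seem more responsive than they are.

In adult newts, nucleated red cells can express these genes and BMP2, and collect in regenerating limbs. Reports conflict even there, so for fish, whose red cells are also nucleated, treat this as a possibility to test. Assay blood alongside the ventricles, and follow any positive with purified erythrocytes. Then use in situ hybridization on both groups at seven days, identifying fibroblasts, red cells and vessel walls before assigning the increase.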